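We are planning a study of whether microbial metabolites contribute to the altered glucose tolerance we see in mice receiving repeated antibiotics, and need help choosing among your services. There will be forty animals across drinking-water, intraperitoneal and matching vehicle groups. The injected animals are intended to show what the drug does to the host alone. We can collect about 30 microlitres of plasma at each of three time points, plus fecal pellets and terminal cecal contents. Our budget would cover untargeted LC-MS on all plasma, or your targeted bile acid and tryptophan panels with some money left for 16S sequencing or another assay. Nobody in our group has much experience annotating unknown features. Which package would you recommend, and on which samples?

I would choose the targeted bile acid and tryptophan panels and spend the remainder on checking whether your injected group really spares the gut microbiota, since your design depends on it. The panels give you identified, quantified metabolites relevant to glucose control, with no annotation burden. Untargeted LC-MS is better as a follow-up if they show nothing.

The injected animals may not be a host-only control. Many antibiotics reach the gut after intraperitoneal dosing, including ampicillin, ceftriaxone, clindamycin and metronidazole. Choosing a poorly absorbed, renally cleared drug is no guarantee, since repeated intraperitoneal vancomycin can lower secondary bile acids in rats, possibly by reaching the gut in bile. Conversely, oral vancomycin and neomycin are barely absorbed, so the routes can also differ greatly in host exposure.

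Mice may differ from rats, so pilot your drug and schedule in a few, measuring fecal drug levels, bacterial load and composition. Include bile acids, which can shift even when composition barely does. If the drug reaches the feces or injection changes these measures, treat the study as a route comparison, because subtracting the injected group could hide microbial effects. Separating the effects would then need drug-treated germ-free mice, or microbiota transfer into untreated recipients to see whether the glucose phenotype follows.

Run both panels on plasma from all forty mice at baseline, around the onset of the glucose change, and at the end. Thirty microlitres is tight, so confirm that both can run from one extraction and that the tryptophan panel includes indolepropionate and indoxyl sulfate. If volume is limiting, prioritize bile acids and run tryptophan metabolites on a larger terminal bleed. Add cecal bile acids, even at the cost of the middle plasma time point, because they show microbial conversion most directly.

Use the remaining money for 16S sequencing plus total 16S qPCR on baseline and final pellets, including the injected and vehicle groups. Sequencing alone gives proportions and can miss a large fall in bacterial numbers. Cecal short-chain fatty acids would be my next addition, so freeze spare aliquots at minus 80.

Collect plasma at the same time of day after a consistent fast, separately from glucose tolerance tests. Use at least three cages per group, since cagemates share microbes, and record water intake and weight, because mice often avoid medicated water and that alone can alter glucose tolerance.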